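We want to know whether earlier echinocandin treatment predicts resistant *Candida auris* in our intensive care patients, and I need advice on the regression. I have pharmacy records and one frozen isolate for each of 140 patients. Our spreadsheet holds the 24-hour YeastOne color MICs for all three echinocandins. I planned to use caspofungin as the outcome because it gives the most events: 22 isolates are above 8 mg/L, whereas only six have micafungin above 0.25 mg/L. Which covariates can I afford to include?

Retest the 22 off-scale isolates and read any all-pink caspofungin row by growth before fitting anything. At 24 hours, use a magnifying mirror to locate the lowest concentration where the button is reduced by about 50% against the drug-free control. Ignore the dye, and keep an off-scale value only if that reduction never appears. Blind the readers to treatment history.

Many of your events may be artifacts. Wild-type cells held back by caspofungin can still metabolize enough to turn all the wells pink. Counting them as resistant could dilute a real treatment effect or create an association with whichever lineage is circulating.

Next, rebuild the outcome so that it does not rest on caspofungin alone. Use the existing color MICs to flag micafungin or anidulafungin above 0.25 mg/L, and sequence *FKS1* in those isolates. Because the threshold and the off-label reading have thin support, also sequence some unflagged isolates, including all-pink ones.

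Choose covariates once you have the confirmed count. If only about six events remain, report an unadjusted association with an exact confidence interval.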